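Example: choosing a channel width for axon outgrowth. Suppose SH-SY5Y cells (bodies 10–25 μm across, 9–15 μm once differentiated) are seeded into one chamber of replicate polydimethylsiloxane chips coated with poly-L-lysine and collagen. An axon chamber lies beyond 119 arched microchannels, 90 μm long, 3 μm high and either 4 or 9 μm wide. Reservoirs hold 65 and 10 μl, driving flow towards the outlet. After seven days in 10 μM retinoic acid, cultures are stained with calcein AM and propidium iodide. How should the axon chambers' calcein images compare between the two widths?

Microchannels exclude cell bodies only if the nucleus cannot squeeze through, so resting diameter is a poor guide. SH-SY5Y cells are motile and deformable, and seven days is ample time to crawl 90 μm, particularly with flow helping. The wider opening offers at most about 27 μm², which a flattened nucleus can pass, whereas the narrower offers at most 12 μm² and is much more restrictive.

Calcein labels both living bodies and neurites. Beyond the 9 μm channels, expect migrated cell bodies mixed with processes. Beyond the 4 μm channels, expect mainly thin neurites and few bodies. Choose 4 μm for axon isolation, confirming exclusion with Hoechst staining.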